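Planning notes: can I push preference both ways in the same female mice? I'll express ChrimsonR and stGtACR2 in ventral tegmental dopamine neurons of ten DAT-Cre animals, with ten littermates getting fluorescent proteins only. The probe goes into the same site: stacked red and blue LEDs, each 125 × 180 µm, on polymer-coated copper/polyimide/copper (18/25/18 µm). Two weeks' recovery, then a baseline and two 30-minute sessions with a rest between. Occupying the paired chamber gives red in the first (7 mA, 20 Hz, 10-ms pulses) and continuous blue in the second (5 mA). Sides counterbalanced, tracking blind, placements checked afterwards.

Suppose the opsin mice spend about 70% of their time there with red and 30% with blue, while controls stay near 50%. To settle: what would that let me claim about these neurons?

Continuous blue is the larger heat load: roughly 15 mW, against about 3 mW averaged for pulsed red. The copper spreads this, though local warming remains plausible. To explain the behaviour, however, heat would have to move the controls too, since they get identical probes and currents, and they stay near 50%. Injury from blue also cannot explain the red preference, which is measured first. Opposite 20-point shifts confined to opsin mice point to the channels.

With placements confirmed, I can claim bidirectional control of real-time place preference in the same females: activating ventral tegmental dopamine neurons is sufficient to produce preference, and inhibiting them is sufficient to produce avoidance.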